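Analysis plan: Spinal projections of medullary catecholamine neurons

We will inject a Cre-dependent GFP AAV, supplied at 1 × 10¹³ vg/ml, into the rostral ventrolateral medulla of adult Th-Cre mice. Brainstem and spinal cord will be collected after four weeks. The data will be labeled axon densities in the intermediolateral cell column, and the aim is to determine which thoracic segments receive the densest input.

Dose tolerance will be judged at collection, because practical experience shows that AAV in this region can cause sudden toxicity two to three weeks after uneventful surgery. A few mice will first receive tenfold-diluted virus, as a reasonable though unproven precaution. We will score weight, breathing and activity daily, apply humane endpoints, and immunostain medulla and cord. Late decline or neuron loss will be reported and will prompt a lower dose or a different lot or promoter. Once pilot mice remain healthy with labeled axons, we will compare segments in a cohort dosed and monitored identically.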